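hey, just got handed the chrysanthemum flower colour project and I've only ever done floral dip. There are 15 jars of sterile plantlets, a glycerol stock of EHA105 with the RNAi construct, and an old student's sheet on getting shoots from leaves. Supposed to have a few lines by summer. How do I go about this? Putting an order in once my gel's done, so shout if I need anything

You'll infect leaf pieces and regenerate shoots, which takes four to six months to rooted lines, with flowers later. Order timentin, acetosyringone, MS, agar, the sheet's hormones (probably BA and NAA), construct primers, and the bacterial and plant selection agents on the plasmid map.

1. Subculture the jars now, and streak and PCR-check the EHA105.
2. Test the sheet's recipe with 0 to 50 mg/L kanamycin, assuming nptII. Pick the lowest dose that stops shoots.
3. Dip 300 young leaf pieces for ten minutes at OD600 0.5 with 100 µM acetosyringone. Blot and co-cultivate for two days in darkness.
4. Select with 300 mg/L timentin added, transferring fortnightly.
5. Root on selection and confirm by PCR.

Run several batches and aim for ten or more lines, since escapes are common and silencing varies.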